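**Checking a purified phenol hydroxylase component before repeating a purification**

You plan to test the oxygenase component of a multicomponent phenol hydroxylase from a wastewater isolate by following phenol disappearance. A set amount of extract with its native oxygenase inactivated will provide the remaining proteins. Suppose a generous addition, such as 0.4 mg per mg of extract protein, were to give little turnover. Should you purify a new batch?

**First action:** Try less of the same batch. In the related Rhodococcus isoprene system, iron-deficient oxygenase fully restores inactivated lysate near 0.1 mg per mg, while 0.25 gives a lower rate. Phenol hydroxylase need not follow suit, but weak turnover at one high dose does not establish that the protein is dead. Perhaps excess oxygenase monopolizes a partner, though the test is the same whatever the mechanism.

**Test:** Prepare duplicate reactions at 0, 0.025, 0.1 and 0.25 mg per mg beside the original dose. Keep extract and buffer volumes identical, include mock-treated extract, and subtract the zero-dose rate.

**If smaller doses are faster:** Keep the batch. Report specific activity only where net rate increases in proportion to added protein.

**If the rate rises throughout:** Extend the series upward.

**If nothing responds:** Extra coupling protein, with ferredoxin if your system uses one, might help. Add these equimolar with the oxygenase, and include a control with partners alone.

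**Decision:** Postpone the new purification until the lower doses have been assayed.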